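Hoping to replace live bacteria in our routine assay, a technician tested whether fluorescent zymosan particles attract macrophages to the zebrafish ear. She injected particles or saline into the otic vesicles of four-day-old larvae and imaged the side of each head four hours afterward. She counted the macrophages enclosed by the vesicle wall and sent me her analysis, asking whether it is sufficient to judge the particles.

Macrophages drawn to an infected ear enter it less readily at four days than at three, and gather just outside. Her boundary could therefore make a useful attractant look inactive. This has been seen qualitatively with Mycobacterium marinum, so she should film where cells settle with zymosan.

I recommend rescoring with a fixed surrounding zone, extending to where macrophage density with particles falls to the saline level. She should add zone and interior counts, then subtract the saline mean from the particle mean. To score only the cavity, she should use three-day larvae and verify entry.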